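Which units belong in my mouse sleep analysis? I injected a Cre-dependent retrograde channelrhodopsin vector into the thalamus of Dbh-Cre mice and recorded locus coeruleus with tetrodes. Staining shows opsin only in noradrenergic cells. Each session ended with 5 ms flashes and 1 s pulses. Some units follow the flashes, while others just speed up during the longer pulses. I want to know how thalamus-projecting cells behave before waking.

Include both groups. Weakly expressing cells charge slowly, so demanding flash locking discards roughly a third to a half of light-excited units. Indirect excitation is unlikely, because these noradrenergic cells appear to inhibit their untransduced neighbours.

Across ten to twenty 1 s pulses, compare each spike count with the preceding second. Accept units with a consistent rise (paired permutation test, p < 0.01) and matching evoked and spontaneous waveforms, whatever their latency.

Results differ between labs, so check that this holds in your mice, for example by collision testing some slow responders from the thalamus.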